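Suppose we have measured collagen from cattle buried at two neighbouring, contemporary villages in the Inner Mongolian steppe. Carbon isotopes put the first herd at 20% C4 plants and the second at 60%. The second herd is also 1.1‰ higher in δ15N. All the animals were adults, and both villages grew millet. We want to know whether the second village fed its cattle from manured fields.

The herd with higher δ15N is also the herd that ate more C4 plants. Crediting the whole rise to manure assumes that wild C4 forage brings no enrichment, yet it can lie roughly 1–5‰ above coexisting C3 herbs, with grasses like foxtail near the bottom and nitrogen-rich forbs like amaranth near the top.

To derive its effect, follow the nitrogen from plant to bone. An animal eats a fraction f of C4 forage, estimated from δ13C. If C4 and C3 plants have nitrogen concentrations N4 and N3, the C4 share of its nitrogen is

p = f × N4 / (f × N4 + (1 − f) × N3).

Let wild C3 plants have δ15N equal to B, and wild C4 plants B + D. The diet averages (1 − p) × B + p × (B + D), or B + pD. Adding trophic enrichment T and any other influence M gives

collagen δ15N = B + pD + T + M.

For comparable animals sharing a climate, B and T cancel between herds, leaving

M2 − M1 = observed difference − D × (p2 − p1).

The answer therefore turns on D. Measure it within unmanured sites, weighting species by likely intake. Lacking that, use 2.3‰ for this kind of grassland. With equal nitrogen concentrations, wild forage predicts 2.3 × 0.4, or about 0.9‰, leaving only 0.2‰.

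Next propagate the uncertainty in D, diets and herd means. Varying D from 1 to 5‰ alone moves the residual from +0.7 to −0.9‰. Wild forage is thus sufficient, though crop fodder is not excluded. A clearly positive residual would make manure a candidate, along with dry or dung-enriched pasture and physiology.

The default rests on limited modern leaf data, and findings elsewhere disagree. Try zero and negative offsets too, check D against the slope of δ15N on C4 fraction in contemporary wild herbivores, and measure charred millet directly.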